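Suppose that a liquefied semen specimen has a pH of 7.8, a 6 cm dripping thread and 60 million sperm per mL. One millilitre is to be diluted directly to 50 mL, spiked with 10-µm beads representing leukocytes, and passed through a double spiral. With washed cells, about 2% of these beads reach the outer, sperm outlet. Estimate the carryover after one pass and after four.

Applying the 2% figure treats a diluted, cohesive fluid as though it were buffer. Yet structured material can outlast dilution and may become concentrated within a channel, moving particles off their expected paths.

A thread above 4 cm marks this specimen as highly viscous. Gel probably takes up the beads' place at the inner wall, so 2% would greatly overstate the purity, and normal sperm recovery would give no warning.

The size of the shift must be known from experience: expect roughly 85% carryover after one pass. The first one or two passes chiefly condition the fluid, after which separation recovers, leaving about 2% or less after four. No constant per-pass fraction describes this. Recirculate the outer output at unchanged flow, keep the dead volume below the final 3 mL, and confirm that the beads return inward. Measure the fraction retained at each pass, and calculate overall carryover as c1 × c2 × c3 × c4.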